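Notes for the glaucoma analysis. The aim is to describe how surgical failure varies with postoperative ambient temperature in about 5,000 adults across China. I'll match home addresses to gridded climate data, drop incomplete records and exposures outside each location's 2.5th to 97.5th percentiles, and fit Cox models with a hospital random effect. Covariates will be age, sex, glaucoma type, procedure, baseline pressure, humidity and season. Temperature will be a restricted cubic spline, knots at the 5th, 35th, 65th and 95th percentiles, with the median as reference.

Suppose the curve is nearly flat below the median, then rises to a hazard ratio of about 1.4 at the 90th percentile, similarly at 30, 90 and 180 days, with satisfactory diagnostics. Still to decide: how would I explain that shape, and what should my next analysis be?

Could trimming have made this shape? Removing 5% of patients by exposure alone narrows the range and shifts the knots slightly, but it doesn't change risk at the retained temperatures. The bend at the median and the estimate at the 90th percentile both lie within that range, so the shape stands.

Heat could plausibly promote inflammation and scarring of the drainage site, although these data don't establish a mechanism. The windows overlap, so their agreement doesn't identify the sensitive period.

I'll describe a threshold-like association, with 40% higher hazard at the 90th percentile. Next I'll fit a two-segment Cox model to estimate the breakpoint and the hazard ratio per degree above it.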